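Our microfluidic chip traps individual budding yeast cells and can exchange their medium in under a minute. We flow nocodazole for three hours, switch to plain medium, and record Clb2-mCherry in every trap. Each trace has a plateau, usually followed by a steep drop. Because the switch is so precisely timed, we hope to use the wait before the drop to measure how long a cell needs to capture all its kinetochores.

Consider the two processes that can end the plateau. Let A be the time needed to attach every kinetochore and silence the checkpoint, and S the time at which APC/C would fire despite continued signalling. Apart from a short lag, the drop begins at

T = min(A, S).

Thus T measures A only when attachment wins. When slippage wins, T is merely a lower bound.

Fast drug removal does not make S irrelevant. Capture can take up to an hour, and models suggest that inhibition weakens as unattached kinetochores dwindle, letting fluctuations trigger APC/C. Be prepared for slippage in half or more of the cells that clear Clb2, and measure the share on your chip. Slippers tend to go earlier, but no cutoff on T separates the groups.

You therefore need a second observable. Record Mad2-GFP stacks from G1 onward, deconvolve them, maximum-project, and apply a Laplacian-of-Gaussian filter. Compare each cell's maximum at T with 1.1 times the largest G1 value. A higher reading indicates slippage, and a lower one indicates satisfaction, with Mad2 serving as a proxy for attachment. Without that channel, report T as time to APC/C activation.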